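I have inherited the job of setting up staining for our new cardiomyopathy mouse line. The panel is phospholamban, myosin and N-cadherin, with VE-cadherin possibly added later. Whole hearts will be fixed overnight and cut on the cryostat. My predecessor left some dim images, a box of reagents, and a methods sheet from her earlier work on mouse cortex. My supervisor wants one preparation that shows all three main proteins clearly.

Her sheet calls for 9% glyoxal with 8% acetic acid. That suits cortex, but in heart I would expect brittle tissue, shrunken fibers and lost striations. Merely reducing the acid won't do, because less than 1% can still remove most of the N-cadherin contrast. Phospholamban could fool me here, as sarcoplasmic reticulum staining tolerates acid better. I need to judge the whole panel and begin with no acid or ethanol at all.

The stock I need is final volume × 3 ÷ stock percentage. Our bottle is 40%, so 50 mL of 3% glyoxal takes 3.75 mL plus 46.25 mL PBS. I'll measure its pH, refrigerate it in the dark at 4°C, and replace it within a month.

On collection day, I'll perfuse through the left ventricle, first with PBS and then with fixative. Each heart stays in fixative overnight at 4°C. After washing, it spends one night in 15% sucrose and another in 30%, and then I can freeze and section it. I'll permeabilize for an hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS, block, and add antibodies.

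This approach has not been widely tested, and pH-adjusted mixtures might behave differently. My pilot will compare plain glyoxal with separate additions of 0.8% acetic acid and 20% ethanol, alongside 4% paraformaldehyde for 15 minutes and overnight. If the acid version only equals overnight paraformaldehyde, I'll read that as two possibly poor stains.

For each protein, I'll draw line profiles and divide peaks by valleys. I'll distrust myosin or phospholamban that rims the cell, examine eosin sections for enlarged spaces between fibers, and follow signal with depth if we cut thick sections. VE-cadherin will need its own check, because it may gain nothing from the switch.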